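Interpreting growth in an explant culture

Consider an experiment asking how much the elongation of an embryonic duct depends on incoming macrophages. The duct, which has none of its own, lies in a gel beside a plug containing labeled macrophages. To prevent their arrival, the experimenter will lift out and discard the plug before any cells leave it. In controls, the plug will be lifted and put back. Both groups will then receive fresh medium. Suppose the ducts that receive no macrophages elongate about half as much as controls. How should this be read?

Read the difference directly as the effect of going without macrophages under these culture conditions. The ordinary two-group comparison suits this design.

Preventing cells from arriving can mislead when they remain alive somewhere else in the system. Immobilized cells can continue to secrete and signal, so a shortage at the destination comes with a surplus at the starting point. In fly embryos, for example, hemocytes held in the head by dominant-negative Rac can impair nerve cord condensation more than their complete absence does. An experiment of that kind needs an additional, verified cell-free group before dependence is estimated.

Here the macrophages leave the dish with the discarded plug. No stalled population remains to deposit matrix or release signals, and the treated cultures already are the cell-free group. The analysis therefore proceeds as usual.

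1. Use the routine images to confirm that labeled cells reach the control ducts and are absent from the treated gels.
2. Measure each duct at the start and end of the same interval, using explants of the same age.
3. Calculate elongation as the gain in length divided by the starting length.
4. Divide the treated mean by the control mean and subtract the result from one. This gives the fraction of elongation lost.
5. Attach a confidence interval, counting each independently cultured explant as one replicate.

The result concerns the cells as a whole. Taking macrophages away removes their secretion, signaling and debris clearance together, so the comparison does not identify which activity supports elongation. It also measures dependence in this culture, which need not equal dependence in the embryo.

No further group is needed to account for trapped cells. Report that, in this culture system, ducts without macrophages achieve about half the normal elongation.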